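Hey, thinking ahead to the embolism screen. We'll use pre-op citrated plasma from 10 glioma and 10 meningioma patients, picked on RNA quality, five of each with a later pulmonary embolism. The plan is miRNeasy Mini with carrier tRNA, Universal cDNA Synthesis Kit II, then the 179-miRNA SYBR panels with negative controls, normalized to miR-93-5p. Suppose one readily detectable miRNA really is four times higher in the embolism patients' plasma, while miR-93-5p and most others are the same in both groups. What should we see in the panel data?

You should see that miRNA come up about two cycles earlier in the embolism group after normalization to miR-93-5p, giving a ΔΔCq near −2 and a fold change near 4. Most of the others should cluster around zero difference.

What could hide it is patient-to-patient scatter, with only ten per group and 179 assays. If the within-group standard deviation is roughly one cycle, the standard error of the difference is about 0.45 cycles. Your shift would be over four times that, and the estimate would usually land between about twofold and sevenfold. Tumour type is balanced, the reference is stable and the target is readily detectable, so none of those should skew it. Around nine unchanged miRNAs may reach p < 0.05 by chance, generally with smaller shifts, and whether the real one clears a strict multiple-testing correction will depend on the actual spread.

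So the straightforward expectation holds: that miRNA should stand at or near the top of the list, roughly fourfold higher in the embolism patients.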